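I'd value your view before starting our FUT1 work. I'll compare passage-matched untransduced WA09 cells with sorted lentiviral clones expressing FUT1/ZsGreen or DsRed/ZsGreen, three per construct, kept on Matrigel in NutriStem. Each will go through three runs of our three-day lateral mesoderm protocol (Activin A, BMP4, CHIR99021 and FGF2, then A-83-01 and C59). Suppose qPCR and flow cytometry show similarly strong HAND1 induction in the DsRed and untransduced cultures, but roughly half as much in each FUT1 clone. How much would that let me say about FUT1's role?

The first thing I'd ask is whether making the lines could explain the drop. Transduction, sorting and clonal expansion can all shift the state of hESCs, so FUT1 clones compared only with untransduced cells would be hard to interpret. But your DsRed clones go through the same steps, also express two transgenes, and in this scenario induce HAND1 as strongly as untouched WA09. If the handling were enough to halve the response, they should show it too.

For clonal quirks or insertion sites to be responsible, all three FUT1 clones would have to be impaired to a similar degree by chance while all three DsRed clones escaped. That is unlikely, particularly with the pattern holding over three differentiations. Agreement between qPCR and flow also tells you that the difference reaches the protein level. For the statistics, I'd average the runs within each clone and treat the clones as your replicates, giving three per construct.

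As for scope, you are adding FUT1 and reading one marker on day three, so the result describes what extra FUT1 does at that stage. What the endogenous gene normally does is a question for a knockout.

So you could say with reasonable confidence that FUT1 overexpression reduces HAND1 induction by about half in WA09 cells under this protocol, which supports an inhibitory effect on lateral mesoderm differentiation. I'd go ahead with the design as it is.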